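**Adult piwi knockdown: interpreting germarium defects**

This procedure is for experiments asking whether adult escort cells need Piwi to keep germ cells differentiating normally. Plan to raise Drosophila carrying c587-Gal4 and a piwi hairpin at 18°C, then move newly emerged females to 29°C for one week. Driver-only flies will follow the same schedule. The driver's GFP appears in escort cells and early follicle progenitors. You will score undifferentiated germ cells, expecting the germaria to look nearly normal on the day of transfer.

1. Stain for Piwi at transfer and a week later. Despite cool rearing, this knockdown reduces Piwi in the germarium's cap cells, which lack visible GFP.

2. Locate cap and escort cells using the PZ1444 marker and their anatomy, since GFP cannot show both.

3. Judge cap cells against clearly stained driver-only cap cells, because they normally contain less Piwi than escort cells. Match other types likewise.

4. List every type reduced on either day. Ascribe the defect to one or more of them until a more selective driver, verified by staining, separates them.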